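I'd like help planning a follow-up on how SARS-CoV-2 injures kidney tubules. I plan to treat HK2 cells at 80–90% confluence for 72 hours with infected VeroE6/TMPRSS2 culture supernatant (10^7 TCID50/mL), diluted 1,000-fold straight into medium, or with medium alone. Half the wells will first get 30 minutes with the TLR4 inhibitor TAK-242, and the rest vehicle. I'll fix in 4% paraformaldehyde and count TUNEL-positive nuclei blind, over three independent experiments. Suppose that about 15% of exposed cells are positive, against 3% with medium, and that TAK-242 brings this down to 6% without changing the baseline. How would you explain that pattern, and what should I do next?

If I imagine this ending in a wrong conclusion, the step I would suspect is the stock. It contains whatever dying Vero cells released, including HMGB1 and DNA, and medium alone does not control for that. HMGB1 can signal through TLR4, so TAK-242 could rescue cells from that material just as it would from virus.

But how much would reach the cells? If I allow a generous, rough 0.1–1 µg/mL of HMGB1 in the stock, the 1,000-fold dilution leaves 0.1–1 ng/mL. Responses usually need tens to thousands of ng/mL, so I am well short of what could plausibly raise death fivefold. DNA is diluted equally and is mainly sensed by TLR9 and cGAS, which TAK-242 does not target. The virus, meanwhile, remains at 10^4 TCID50/mL and has 72 hours to act and possibly multiply. I think carryover is an unlikely explanation.

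I also wonder whether TAK-242 simply protects cells in general. The unchanged baseline offers some reassurance, although 3% leaves little room to fall. The drug is fairly selective at low micromolar concentrations, so I would treat this as a point to confirm genetically.

I would therefore read the pattern as virus-induced tubular cell death that depends largely on TLR4 signalling, with the inhibitor removing 9 of the 12 excess percentage points, or about 75%. That does not yet show that a viral protein binds TLR4, since signals from the injured HK2 cells could also engage it. Next, I would confirm the rescue with TLR4 knockdown and co-stain for nucleocapsid and cleaved caspase-3 to see whether infected cells or bystanders are dying, and whether by apoptosis. I would measure viral RNA with and without TAK-242 to separate reduced infection from reduced injury, and add UV-inactivated stock to ask whether replication is needed, with equally diluted mock supernatant alongside.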